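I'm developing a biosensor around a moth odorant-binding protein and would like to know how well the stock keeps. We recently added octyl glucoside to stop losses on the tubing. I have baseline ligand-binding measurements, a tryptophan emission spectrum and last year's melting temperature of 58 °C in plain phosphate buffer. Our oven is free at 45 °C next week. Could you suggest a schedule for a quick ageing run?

Spend an afternoon remeasuring the melt before you use that oven. Your 58 °C predates the octyl glucoside, and a detergent can improve solubility while favouring unfolding, probably by coating exposed hydrophobic surfaces. Some proteins lose around ten degrees, which would erase most of your margin. Others become more stable, and there is too little evidence to predict yours.

Prepare the present stock and an otherwise identical detergent-free sample. Heat both from 20 to 95 °C while collecting tryptophan spectra. For each spectrum, calculate the barycentric mean wavelength, Σ(wavelength × intensity)/Σ(intensity). The steepest part of the first transition is your melting temperature.

Choose a hold 10–12 °C below the value with detergent, going cooler if the trace has already begun to bend there. Keep 45 °C only if it meets those conditions.

Then test ligand binding at the start and after one, three and seven days, alongside aliquots kept at −70 °C. Rapid loss suggests overheating. Steady binding cannot replace the melt, however, because the protein may refold as it cools.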